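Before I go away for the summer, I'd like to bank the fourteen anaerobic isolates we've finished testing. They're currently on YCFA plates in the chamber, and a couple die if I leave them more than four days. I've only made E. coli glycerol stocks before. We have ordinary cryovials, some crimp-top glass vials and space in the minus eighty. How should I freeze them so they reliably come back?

Freeze them as dense suspensions in pre-reduced YCFA broth with 15 to 20% glycerol. It's much like E. coli, except that you need young cells and no oxygen. I'd use the crimp vials with butyl stoppers for master stocks, provided they're freezer-safe, because ordinary cryovials let air in. Cryovials are fine for backups, ideally sealed in a gas-tight pouch with an anaerobic sachet.

Put the vials, stoppers and loosely capped glycerol medium, containing the usual 0.1% cysteine, in the chamber 48 hours ahead. Restreak everything and harvest once growth is good, usually at 24 to 48 hours, starting with the two fragile isolates.

Sweep one or two plates per isolate into 2 ml of medium until it's milky. For poor plate growers, mix late-log broth equally with reduced 40% glycerol instead. Make four 0.5 ml aliquots, seal them inside the chamber and move them straight to the minus eighty, splitting them between freezers if possible.

At least a week before leaving, revive one vial of each. Thaw it in the chamber, inoculate reduced broth and a plate heavily, and check purity and identity. Treat vials as single use, and keep passaging the originals every two or three days until all fourteen have come back.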